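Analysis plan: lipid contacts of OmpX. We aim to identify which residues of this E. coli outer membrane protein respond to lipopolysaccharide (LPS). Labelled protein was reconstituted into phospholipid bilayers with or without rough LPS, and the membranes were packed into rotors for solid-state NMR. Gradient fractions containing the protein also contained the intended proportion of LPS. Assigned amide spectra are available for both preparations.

We will compare the existing spectra directly. Rough LPS can give false negatives when it must disperse through water to reach a soluble protein, and such titrations should begin with smooth LPS. Our protein already shares a bilayer with its ligand, so access does not depend on water solubility and rough LPS remains appropriate.

For each amide, we will compute √(ΔδH² + (0.14ΔδN)²), flag values above two standard deviations, and look for spatial clusters. These will be reported as candidate contact regions, since altered membrane packing can also move peaks.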